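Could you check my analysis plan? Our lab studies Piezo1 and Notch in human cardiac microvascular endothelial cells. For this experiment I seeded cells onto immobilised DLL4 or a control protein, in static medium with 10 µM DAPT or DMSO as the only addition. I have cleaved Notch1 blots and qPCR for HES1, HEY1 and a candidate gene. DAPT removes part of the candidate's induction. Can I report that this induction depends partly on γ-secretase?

Yes, provided the reduction holds across independent cultures.

A partial DAPT effect needs extra care when the stimulus is the Piezo1 agonist Yoda1. There, 10 µM DAPT can cut calcium entry by roughly a third, so an output may shrink without any Notch involvement. That calls for measuring calcium with DAPT present and corroborating with the ADAM10 inhibitor GI254023X. Your stimulus is immobilised DLL4, which engages Notch directly. There is no Yoda1-evoked entry to weaken, so the usual analysis applies.

1. Confirm that DLL4 raises cleaved Notch1, HES1 and HEY1, and that DAPT suppresses those increases.
2. Normalise every group to DMSO on control protein. DAPT can push basal cleaved Notch1 near background, making it an unreliable denominator.
3. Calculate the candidate's induction as DLL4 minus control protein, separately for DAPT and DMSO.
4. Report 1 − (induction with DAPT / induction with DMSO), with its uncertainty.

Describe the result as partial γ-secretase dependence, consistent with Notch signalling. Add NOTCH1 knockdown if you later want to name the receptor.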